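Damage can make a thing harder to detect without removing it. After vaccination against one of the body's own proteins, for example, T cells in tumours can escape the probes used to count them, although they still respond in another assay. Their receptors are probably too sparse or weak to retain the probe. Any method with a detection threshold can confuse such weakening with absence. Now try this exercise.

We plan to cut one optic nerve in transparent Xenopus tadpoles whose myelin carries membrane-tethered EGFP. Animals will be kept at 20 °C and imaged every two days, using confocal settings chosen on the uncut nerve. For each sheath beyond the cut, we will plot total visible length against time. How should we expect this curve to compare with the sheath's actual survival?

The solution starts from the settings, which are chosen on healthy structures and applied to injured ones. Whatever fades below that standard will be entered as missing. The EGFP signal stands in for probe binding, and thinned membrane for the impaired T cells, although the biology differs. We should suspect that the curve will fall too early, suggesting clearance while membrane survives.

The analogy cannot tell us which instrument would do better. That comes from mouse cortex, where axon loss can leave bright pieces of sheath joined by dim membrane that two-photon detects and confocal can miss. Subtracting the apparent breaks probably overstates loss there. To test this in tadpoles, image both nerves with both modes in one session. If the bias applies, confocal lengths should fall short only on the cut side. Build the time course on two-photon stacks at 920 nm, choose settings on sheaths that have lost their axons, and trace the dim membrane along with the bright.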